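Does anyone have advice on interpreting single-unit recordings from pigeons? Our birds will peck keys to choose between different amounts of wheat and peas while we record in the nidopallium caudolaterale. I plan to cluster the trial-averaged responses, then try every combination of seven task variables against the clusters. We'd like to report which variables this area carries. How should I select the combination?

Report the best combination at each size, and take a provisional size from prior evidence or regression. For regression, keep adding variables while each explains at least another 5% of responses.

To rank combinations, centre and unit-scale responses and variables, mirror the responses, and cluster with spherical k-means to get U. Assign each response to its nearest signed variable to get V. Adjusted mutual information is AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance level and H entropy. Ignore two-cluster peaks.

Simply taking the overall winner lets AMI set the size too. In macaque orbitofrontal juice choice, that gives about half as many variables as regression, and different ones, though the methods aren't matched and the true number is unknown. Pigeons may differ, so check before relying on either count.

Simulate known variables with your trial types, correlations, noise and session variability, and apply both methods. Take a low real peak seriously if AMI recovers the planted count, and start from regression's count if it falls short.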